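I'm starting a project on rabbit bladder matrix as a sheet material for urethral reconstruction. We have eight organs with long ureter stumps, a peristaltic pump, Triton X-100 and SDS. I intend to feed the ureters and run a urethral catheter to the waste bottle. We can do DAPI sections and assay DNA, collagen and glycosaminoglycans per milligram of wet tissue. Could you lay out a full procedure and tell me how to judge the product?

Make one change above all: cut off the apex and let it serve as the drain. A catheter can restrict outflow and fill the organ. In rat bladders, filling leaves about two to three times more DNA, thins the wall and sacrifices half or more of the collagen and glycosaminoglycans. Stretching and slow clearance of debris are the suspected causes.

The settings below are for rats and are not established for rabbits, so begin with a pilot.

1. Reserve native tissue as your reference.
2. Hold the bladders at −80°C for at least 24 hours, then thaw them at room temperature.
3. Remove the apex and position the opening so nothing obstructs it.
4. Cannulate both ureters. Rats take 26-gauge needles, so choose a size that fits yours.
5. Start water at the rat rate of 3 ml/min and confirm that it reaches the whole lining. If the organ swells or holds fluid, clear or widen the outlet. Repeat this check whenever you change the flow.
6. Perfuse 1% Triton X-100 for 6 hours, followed by deionized water for 1 hour and 1% SDS for 2 hours.
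7. Wash with deionized water for 24 hours.
8. Run your three assays, stain with DAPI and measure wall thickness. You want no visible nuclear material, with matrix content and thickness close to native.
9. If nuclei persist, particularly in a thinned wall, inspect drainage first. Once it is free, find the shortest SDS time that clears them. The thicker rabbit wall may need longer.
10. Weigh a piece before and after drying, and calculate dry-weight content as wet-weight content divided by (1 − water fraction). For example, 20 ng/mg at 75% water becomes 80 ng/mg. That exceeds the usual DNA limit of 50 ng/mg dry tissue, so you would consider nuclease treatment.
11. Test a scaffold extract for cytotoxicity before adding cells, because residual detergent can kill them.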